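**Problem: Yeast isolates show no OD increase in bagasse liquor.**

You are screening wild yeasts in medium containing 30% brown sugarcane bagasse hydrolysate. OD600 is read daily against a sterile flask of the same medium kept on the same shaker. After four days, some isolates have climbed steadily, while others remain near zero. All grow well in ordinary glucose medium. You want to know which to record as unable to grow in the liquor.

**Action:** Measure each flask's own background before scoring it. The sterile flask cannot track color removed by cells, and fading can cancel modest growth. Wild-type and tolerant Clostridium thermocellum can both lighten poplar hydrolysate enough to read below such a blank. That evidence covers one organism and one liquor, so test your yeasts as follows.

1. Read a mixed sample against water, just after inoculation and on later days. Restart the flat cultures if you kept no early samples.
2. Centrifuge each sample and promptly read the clear supernatant at the same dilution and path length.
3. Calculate cell OD = whole-culture OD − supernatant OD.
4. Process the sterile flask identically to reveal precipitates. If culture supernatants match its supernatant throughout, your original blank was adequate.

Score growth when cell OD rises beyond replicate noise. Count cells in flat or borderline flasks, which also checks the subtraction on your material. Until then, enter those isolates as "no net OD600 increase; growth unresolved." Any confirmed negative applies only to the days observed.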